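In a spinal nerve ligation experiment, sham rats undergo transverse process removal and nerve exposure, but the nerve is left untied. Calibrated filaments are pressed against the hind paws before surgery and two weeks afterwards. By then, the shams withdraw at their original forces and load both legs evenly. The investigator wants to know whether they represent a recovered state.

Each force F evokes a reaction of some intensity. Grade it 0 (none), 1 (slight contraction), 2 (withdrawal), 3 (moving away) or 4 (licking or biting). Averaging five applications per filament, from 0.008 to 100 g, gives a curve S(F).

Threshold is just one point on this curve, where S = 1.2. Surgical injury can raise the upper curve without moving that point or altering stance, leaving an apparently normal sham hyperalgesic on the operated side.

We therefore need the area above that level:

A = ∫ max(S(F) − 1.2, 0) dF.

Integrate from the paw's preoperative threshold to the strongest filament. Fixing these limits and the force scale across sessions excludes previously innocuous forces.

Rats differ at the outset, so take H = max(endpoint A − preoperative A, 0). Because flooring makes even noise average above zero, compare H with that of naive rats tested in parallel, and inspect signed changes. Recovery requires a sham-naive confidence interval that excludes a meaningful excess, judged from naive repeatability.

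Reports of lingering sham hyperalgesia are limited and mixed, so test for it in your preparation.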